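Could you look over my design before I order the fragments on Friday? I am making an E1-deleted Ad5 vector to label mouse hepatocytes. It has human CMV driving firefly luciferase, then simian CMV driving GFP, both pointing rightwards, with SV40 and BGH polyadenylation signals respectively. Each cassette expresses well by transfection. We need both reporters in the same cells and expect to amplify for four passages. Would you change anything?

Yes, replace simian CMV with EF1α before ordering. The two CMV promoters share only about 61% identity, but they can still recombine as the vector grows. That would cut out luciferase, potentially from nearly the whole stock by passage three, while GFP and titre looked healthy. An unrelated promoter is worth some loss of brightness. Keep your different polyadenylation signals. There is little evidence on how the rate varies between constructs, so digest passage-four viral DNA beside the plasmid and confirm that the luciferase fragment holds its intensity against the backbone bands.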